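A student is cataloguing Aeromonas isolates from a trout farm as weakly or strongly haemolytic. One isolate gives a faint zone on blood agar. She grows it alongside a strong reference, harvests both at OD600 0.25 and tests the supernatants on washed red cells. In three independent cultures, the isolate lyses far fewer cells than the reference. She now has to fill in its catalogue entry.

**Can she enter "weak"?**

Not yet. Some strains become strongly haemolytic only in denser cultures, which neither plates nor replicates exclude. This happens in *Brachyspira hyodysenteriae* and needs checking in her organism.

**What should she do next?**

She should choose a later harvest from pilot growth curves, then retest with strong and weak controls matched at each density.

**How does she decide?**

The isolate is weak only if it stays clearly below the strong reference at both densities. If it catches up, she records it as strong in capacity and density dependent.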